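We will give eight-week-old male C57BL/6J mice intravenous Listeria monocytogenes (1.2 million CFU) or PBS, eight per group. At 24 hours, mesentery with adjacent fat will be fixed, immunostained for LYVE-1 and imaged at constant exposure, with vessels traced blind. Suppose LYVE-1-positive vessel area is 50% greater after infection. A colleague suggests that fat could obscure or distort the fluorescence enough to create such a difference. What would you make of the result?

Fat does scatter light and autofluoresce, so it can dim deep vessels and blur their edges. To create this result, however, it would have to act very differently in the two groups, for example by hiding a third of the vessel area in controls that is visible in infected mice. Obscuration shared by both groups would mainly add noise and lower both measurements.

These mice are matched for age, sex and strain, and are lean at eight weeks. Infected animals will eat less and lose some fat over 24 hours, but the vessels will still lie among lipid-filled adipocytes, and a modest reduction in cell size is unlikely to uncover that much additional vessel. The endpoint is also a traced outline, which is less sensitive to moderate changes in brightness than mean intensity or a fixed threshold would be. Constant exposure keeps acquisition comparable, and blinding prevents ambiguous edges from being drawn in favour of either group.

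The size of the change is biologically reasonable. This dose produces a severe systemic infection, and lymphatics can widen within hours during inflammation. A 50% increase in width at unchanged length would account for the whole difference, whereas substantial new vessel growth generally takes days.

Provided the difference holds across the eight mice per group, I would accept it as a real increase in LYVE-1-positive vessel area, most plausibly from dilation of existing lymphatics. Fat is an unlikely explanation.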